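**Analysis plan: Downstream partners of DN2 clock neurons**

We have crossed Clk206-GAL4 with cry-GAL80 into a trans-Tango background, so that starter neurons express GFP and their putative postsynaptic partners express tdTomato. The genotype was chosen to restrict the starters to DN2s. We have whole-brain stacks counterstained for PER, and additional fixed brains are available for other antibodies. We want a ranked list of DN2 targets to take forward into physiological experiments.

The ranking depends chiefly on which cells actually serve as starters. In this driver combination, s-LNvs and DN1as can remain labeled despite expressing CRY. Their partners would turn red just as DN2 partners do, so treating every red cell as a DN2 target would merge several circuits.

**Candidate starters.** We will list every cell type labeled by Clk206-GAL4 alone. A type will be removed only when counterstained brains of our experimental genotype show that it lacks GFP.

**Starter inventory.** Before viewing the red channel, we will identify the green somata in each brain by position and PER. Lack of CRY will not be a criterion, because one DN2 can be weakly positive.

**Other arbors.** We will annotate these first. The s-LNv fibers rise from the accessory medulla and end near the DN2 somata, and we will verify them with anti-PDF in the spare brains. DN1as have anterior dorsal somata and branch in the posterior lateral horn and around the calyx. Their descending fiber is often invisible, so we will not require it.

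**DN2 arbor.** Remaining branches will be provisionally assigned to DN2s. We expect one across the dorsal midline and one running forward toward the anterior optic tubercle. Inseparable overlaps will stay unassigned, as will the anterior loop in any brain with labeled DN1ps or large DN3s. Proximity of a red cell's fibers to a DN2 branch will count only as suggestive.

**Confirmation.** We will check branch endpoints and repeat trans-Tango with independent, narrower drivers, using 20xUAS-6xGFP for the anatomy of weak split-GAL4 lines. These drivers will receive their own inventories, since Clk9M-GAL4 with Pdf-GAL80, for example, sometimes labels DN1as.

**Ranking.** Partners that recur across independent drivers will rank highest. Those seen only with mixed starters will be reported as partners of the mixed population.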